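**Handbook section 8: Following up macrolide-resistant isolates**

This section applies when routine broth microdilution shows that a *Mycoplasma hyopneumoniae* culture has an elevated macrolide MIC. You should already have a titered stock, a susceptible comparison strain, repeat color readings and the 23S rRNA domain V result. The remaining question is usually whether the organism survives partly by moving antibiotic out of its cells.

1. **Plan on 5 µg/mL reserpine as the efflux inhibitor.** The 20 µg/mL familiar from other mycoplasmas hinders this species, and reduced acid output can masquerade as a lower MIC. The smaller amount can be harmless to growth and still produce several-hundredfold reductions.
2. **Screen 0, 5, 10 and 20 µg/mL without antibiotic.** Use about 10⁶ CFU/mL and uniform solvent. The recommendation derives from one lineage, and yours may differ.
3. **Retain the highest level that turns on time with the control.** Late turning signals inhibition, so drop below 5 if necessary.
4. **Count colonies daily until 96 hours for susceptible and resistant strains.** Treated and untreated curves must overlap, because color is only a proxy for growth.
5. **Set up MICs with and without reserpine.** For 5 µg/mL, make half of each well's volume a 10 µg/mL working solution. Include inhibitor-only and solvent-only wells to catch unusually sensitive isolates.
6. **Treat a repeatable fall of two or more doubling dilutions as suggesting efflux.** Consult the sequence, since target mutations can keep MICs high. Reserpine is neither pump-specific nor necessarily fully effective, so it cannot identify or exclude a transporter.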